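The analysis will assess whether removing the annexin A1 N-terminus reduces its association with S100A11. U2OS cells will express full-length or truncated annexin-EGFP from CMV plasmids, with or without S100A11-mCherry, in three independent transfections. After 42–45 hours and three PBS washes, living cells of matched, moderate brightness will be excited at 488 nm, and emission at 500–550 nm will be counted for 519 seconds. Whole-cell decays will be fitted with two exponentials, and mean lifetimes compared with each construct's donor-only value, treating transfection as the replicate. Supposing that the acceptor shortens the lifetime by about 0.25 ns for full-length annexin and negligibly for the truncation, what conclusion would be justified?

What differs between each cotransfected sample and its donor-only reference, apart from energy transfer? I think first of autofluorescence, because flavins excited at 488 nm emit in this window. Its effect cancels only if it supplies a similar share of photons, which matched brightness should largely ensure. As a rough example, a 5% contribution at 1.5 ns would lower a 2.5 ns intensity-weighted mean by 0.05 ns, and would do so in both samples. Producing 0.25 ns would require about a quarter of the photons to be extra background, specifically in the full-length cotransfection. That is implausible in moderately bright EGFP cells.

Next I consider the acceptor, since matching green brightness doesn't automatically match red. The truncation could show less transfer if those cells contained less S100A11-mCherry. Abolishing the shift, though, would take a severalfold shortfall across three transfections with the same acceptor plasmid. I think that unlikely, and red intensity would readily reveal it. Any green emission from immature mCherry should affect both constructs alike, so the negligible shift with the truncation also argues against that artifact.

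Finally, truncation could change where annexin sits, and therefore EGFP's baseline lifetime, while 519 seconds of illumination after PBS washes could cause some drift. Each construct has its own identically handled donor-only reference, which absorbs most of this. Only major segregation from S100A11 would remove transfer by itself, and I wouldn't expect that for these soluble proteins.

I would conclude that full-length annexin A1 associates with S100A11 in living U2OS cells, with an apparent FRET efficiency of roughly 10% if the donor lifetime is near 2.5 ns, and that removing the N-terminus substantially reduces that association. This agrees with the N-terminal helix being the known S100A11 binding site. I would describe the truncation as showing no detectable association by FRET, which leaves room for weak residual binding.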